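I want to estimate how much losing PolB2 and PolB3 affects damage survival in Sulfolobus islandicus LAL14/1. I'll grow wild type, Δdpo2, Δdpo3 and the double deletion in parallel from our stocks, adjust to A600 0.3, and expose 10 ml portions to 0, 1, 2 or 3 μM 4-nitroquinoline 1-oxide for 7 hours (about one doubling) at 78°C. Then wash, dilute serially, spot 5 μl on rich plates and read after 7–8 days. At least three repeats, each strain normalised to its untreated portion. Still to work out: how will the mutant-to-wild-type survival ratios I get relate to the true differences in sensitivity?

I'm borrowing a method developed for bacteria and yeast, which assumes that one surviving cell makes one colony. Sulfolobus aggregates after DNA damage, so could that hide a difference? If half the cells sat in clumps of five, true survivals of 50% and 25% would read roughly 35% and 20%, shifting the ratio from 0.50 to 0.58. That is small, shrinks with heavier killing, and should lessen with vigorous resuspension.

The method also assumes a steady reference, whereas my untreated cells double during exposure. This can understate absolute survival about twofold, but cancels between strains that grow alike, which I can check from untreated counts.

Finally, 4-nitroquinoline 1-oxide needs metabolic activation and may decay in hot acid. Matched densities and parallel handling should give each strain the same effective dose, and I see no reason for these deletions to alter activation.

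I therefore expect the ratios to track the true differences reasonably well, with values near one for equal sensitivity and below one for a more sensitive mutant. The spots should resolve differences of roughly five- to tenfold. For twofold effects, I would count colonies on spread plates.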